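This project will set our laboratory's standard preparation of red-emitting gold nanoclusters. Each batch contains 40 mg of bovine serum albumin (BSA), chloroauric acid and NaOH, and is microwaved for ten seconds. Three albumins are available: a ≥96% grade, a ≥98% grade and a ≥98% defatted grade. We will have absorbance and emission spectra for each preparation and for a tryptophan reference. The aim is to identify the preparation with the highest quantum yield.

The natural first choice is the defatted grade as supplied, since it seems cleanest. However, bound fatty acids modestly brighten these clusters, so we will analyze protein purity and fatty acid content separately.

Purity should matter most, with the ≥96% grade falling nearly a third below ordinary ≥98% BSA. The latter will be our default without additives. Our candidate for the highest yield is defatted BSA with six molar equivalents of palmitic acid, which should improve on defatted BSA alone by about a quarter.

We will divide a fresh defatted batch and add 0, 1, 2 or 6 equivalents, holding ethanol constant. Six equivalents weigh 6 × BSA mass × 256/66,400, and addition immediately after synthesis works.

Dilute samples of equal age will be excited at 280 nm, integrating only the cluster band near 650 nm. We will calculate QY = 0.12 × (I/Ir) × (Ar/A) × (n/nr)², where I is integrated emission, A is absorbance, n is refractive index and r denotes tryptophan. Because the supporting evidence is narrow, our own dose trend will decide the recipe.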